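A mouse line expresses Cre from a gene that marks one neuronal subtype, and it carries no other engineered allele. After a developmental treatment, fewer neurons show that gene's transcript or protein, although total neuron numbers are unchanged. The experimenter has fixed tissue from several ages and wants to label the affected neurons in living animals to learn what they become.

Marker staining reports the marker's abundance, whereas viral recombination depends on Cre, a separate protein. Cre may outlast transcription or arise from undetectably low transcription. Marker loss therefore need not end viral access. Because retention time is unknown, measure Cre directly at the injection age, alongside marker protein and, separately, transcript. For each animal, calculate F = Cre-positive, marker-negative cells / all Cre-positive cells. If affected neurons keep Cre, F rises above control values while the denominator holds steady. In that case, promptly inject a fast Cre-dependent vector and count marker-negative labeled cells too.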